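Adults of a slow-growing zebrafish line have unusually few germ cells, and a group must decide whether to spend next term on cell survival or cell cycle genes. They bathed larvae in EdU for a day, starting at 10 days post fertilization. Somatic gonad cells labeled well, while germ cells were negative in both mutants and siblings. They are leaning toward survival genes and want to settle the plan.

**1. What would a quick decision get wrong?**

It would rule out reduced division. EdU can miss multiplying germ cells even when neighboring soma labels.

**2. Which measurement should guide the choice?**

Stain stage-matched larvae for Vasa and tyramide-amplified phospho-histone H3. Compare the percentage of germ cells with nucleus-wide signal, which may be around half in wild types at this age. A lower mutant index supports pursuing proliferation.

**3. How can they check?**

Labs report mixed results, so they should count wild-type germ cells over time. Rising numbers without labeling mean the assay failed.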